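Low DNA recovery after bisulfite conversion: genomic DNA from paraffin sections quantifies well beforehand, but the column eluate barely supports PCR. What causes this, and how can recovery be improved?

The likeliest cause is that the DNA was already fragmented and crosslinked by fixation, and bisulfite has broken it below your amplicon length. A good concentration tells you little about how much is amplifiable. I would address these possibilities in order.

1. The template is too damaged. Redesign amplicons to 80 to 150 bp. Digest with proteinase K overnight at 56°C, then heat for an hour at 80 to 90°C to reverse crosslinks. Use a conversion kit intended for FFPE material, with its shortest recommended incubation.

2. The input is overestimated. Absorbance also counts RNA and free nucleotides, so measure by Qubit and convert 500 ng to 1 µg if available.

3. Short fragments are lost on the column. Add carrier RNA if the kit supports it, check that ethanol was added to the wash, and keep desulfonation to the stated time. Elute in 15 to 20 µl of warm buffer after a few minutes on the membrane, then reload the eluate.

4. The PCR is inhibited or unsuitable. Dry spin the column and keep eluate to about a tenth of the reaction. Use hot start Taq or a uracil-tolerant enzyme for 40 to 45 cycles, since most proofreading polymerases stall at uracil.

To tell these apart, convert intact control DNA alongside your sample and amplify targets of about 100 and 300 bp from each, plus a mixture of the two. If the control fails, suspect the kit or PCR. If the control works alone but fails in the mixture, you have inhibition. If your sample gives only the short product, it is fragmented. If it gives neither, a short genomic qPCR on unconverted DNA will separate poor starting material from loss during conversion.

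For stubborn blocks, try a kit that converts directly from tissue lysate, followed by seminested PCR. Run triplicates, because a few surviving molecules can give a convincing band with a misleading methylation value.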